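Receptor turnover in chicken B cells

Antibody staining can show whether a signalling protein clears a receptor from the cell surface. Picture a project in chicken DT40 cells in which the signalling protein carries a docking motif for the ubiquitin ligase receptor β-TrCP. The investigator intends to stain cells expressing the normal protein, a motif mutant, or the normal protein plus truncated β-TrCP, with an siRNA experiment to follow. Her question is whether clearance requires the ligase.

Altering a docking site and covering it with a fragment are two tests of that site. Even when both stop clearance, the ligase's role remains to be shown. Knockdown has a limit too, because surviving activity does not demonstrate independence. In human 293T cells, the HIV-1 protein Vpu counters tetherin despite β-TrCP siRNA, whereas in 293FT cells lacking both β-TrCP genes it performs about as poorly as its motif mutant. Laboratories have not all obtained the same answer, and whether avian proteins show this mismatch is an open question. If they do, either shortcut could mislead.

The investigator should therefore silence every β-TrCP gene her cells express and verify depletion. She should compare normal protein with mutant, dividing each stain by a similarly treated empty-vector control. Complete loss of the normal protein's advantage calls for rescue with siRNA-resistant β-TrCP. If an advantage persists, her first choice should be full knockout with add-back. She should assign clearance to the ligase when the normal protein falls to the mutant's level and restored β-TrCP reverses the fall.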